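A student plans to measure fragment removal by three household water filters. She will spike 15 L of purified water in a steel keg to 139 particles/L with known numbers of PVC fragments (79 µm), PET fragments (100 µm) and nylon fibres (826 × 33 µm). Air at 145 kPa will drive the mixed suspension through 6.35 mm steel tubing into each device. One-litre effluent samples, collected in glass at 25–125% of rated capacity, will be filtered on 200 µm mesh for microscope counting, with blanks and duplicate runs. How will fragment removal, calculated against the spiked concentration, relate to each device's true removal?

The 200 µm collection mesh has openings at least twice the size of the fragments it is meant to catch. PVC at 79 µm and PET at 100 µm that escape a device will mostly pass through the mesh too and never reach the microscope. A few may cling to strands or be caught in clumps, but nearly clean water will form no cake to hold the rest.

Calculated fragment removal will therefore be close to 100% for every device, whatever its true performance. A device that removes nothing could look as good as one that removes everything, so the overestimate is greatest for the worst filter. Blanks only reveal added contamination, and duplicates will repeat the same loss. The long nylon fibres will be retained more often, although some can pass end-on, so finding fibres would not validate the fragment counts.

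She should collect on a membrane with pores of about 10 µm or less, and confirm recovery by running the spiked water through the apparatus with no device fitted.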